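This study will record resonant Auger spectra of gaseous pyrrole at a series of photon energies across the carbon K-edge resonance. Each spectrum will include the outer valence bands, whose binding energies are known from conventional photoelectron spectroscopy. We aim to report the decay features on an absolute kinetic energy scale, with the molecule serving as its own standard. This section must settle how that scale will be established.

Before choosing any reference peak, we will overlay every resonant spectrum with one recorded several eV below the resonance at identical slits and pass energy. The traces will be converted to binding energy with the calibrated photon energies, and no peaks will be aligned.

This comes first because the vibrational origin that dominates pyrrole's first band in direct photoionisation can become unidentifiable at this edge. Assigning its energy to a vibrationally excited peak would overestimate all kinetic energies. Loss of the origin on resonance alone will indicate real reshaping, whereas loss in both traces will point to inadequate resolution or signal.

A resolved, securely assigned origin will be retained even if weak. Failing that, our first candidate will be the 9.2 eV peak of the second band, whose envelope changes much less. We will check its visibility and position throughout the series, carrying any shift and the reference value's precision into the uncertainty.

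For a steady peak with direct binding energy BE_ref and measured kinetic energy KE_ref, we will add Δ = (hν − BE_ref) − KE_ref to the axis. If no band is stable, we will use a calibrant gas.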